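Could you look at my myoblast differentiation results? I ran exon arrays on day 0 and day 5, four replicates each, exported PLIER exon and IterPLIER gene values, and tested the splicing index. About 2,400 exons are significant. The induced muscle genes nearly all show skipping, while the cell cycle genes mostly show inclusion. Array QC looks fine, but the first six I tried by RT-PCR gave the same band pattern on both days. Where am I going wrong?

Your splicing index is almost certainly picking up expression changes, most likely from pairing PLIER with IterPLIER. IterPLIER gene changes tend to exceed PLIER exon changes, so subtracting them makes exons look skipped in your induced muscle genes and included in your falling cell cycle genes. Probesets stuck near background add to this. Filtering or stricter p-values alone won't fix it.

To confirm, plot splicing index against gene log fold change and look for a negative slope.

Rerun with RMA at both levels, which should largely flatten that slope. Require gene expression on both days and DABG p < 0.05 in three replicates of either day, remove cross-hybridizing or saturated probesets, and initially exclude genes changing over twofold. Test with limma's diffSplice, then inspect profiles for annotated cassettes departing from their neighbors.

The new hits still need RT-PCR. Include Bin1 exon 11, which gains inclusion during differentiation, as your PCR control. For strongly induced genes, use flanking RT-PCR or RNA-seq.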